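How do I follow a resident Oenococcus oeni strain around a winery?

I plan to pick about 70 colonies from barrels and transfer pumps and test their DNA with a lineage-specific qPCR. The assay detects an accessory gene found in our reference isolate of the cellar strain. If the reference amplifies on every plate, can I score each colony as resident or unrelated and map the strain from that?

Best answer: Keep the negatives as candidates. Your reference shows that the reaction works, but it cannot show that all its relatives carry the target.

In a persistent meat-plant Listeria monocytogenes clone, near-identical isolates can differ in whether they carry the lineage marker, and those without it test negative. Simplex Listeria lineage assays can also give weak signals from the wrong lineage. For your Oenococcus marker, assume neither stability nor variation, and use a scheme that works either way.

1. Run duplicates with a consistent DNA input, and accept only clear positives. Set the cutoff locally with known members and nonmembers, since a Listeria threshold need not transfer.
2. Carry negative and intermediate isolates into any assays you have for other cellar lineages.
3. Confirm the species of those left over.
4. Sequence the unassigned O. oeni, type them by their housekeeping genes, and compare their genomes with your reference.

Mark a colony as unrelated on your map only when another clear positive or its genome places it elsewhere.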